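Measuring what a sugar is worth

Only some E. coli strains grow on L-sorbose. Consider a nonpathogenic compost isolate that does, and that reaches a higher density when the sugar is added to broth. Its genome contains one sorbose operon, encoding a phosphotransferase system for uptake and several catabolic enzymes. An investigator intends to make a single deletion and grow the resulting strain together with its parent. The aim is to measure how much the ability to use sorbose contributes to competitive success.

The choice of gene matters most. Removing the transporter seems attractive because it should exclude the sugar altogether. Phosphotransferase systems have overlapping specificities, however, and a strain lacking the membrane components sorAM can continue to grow on sorbose. Such a mutant may conceal most or all of the pathway's value. An enzyme block is more dependable, provided that any sensitivity it creates is measured.

1. Map the pathway and search the genome for substitutes at each step. Choose the first specific enzyme after uptake that has none. For sorbose, delete sorE, encoding sorbose-1-phosphate reductase, in frame. SorD is less suitable because a sorbitol enzyme may replace it.
2. Inoculate washed cells into medium with sorbose as the only carbon source. Include parent and no-carbon controls, and observe for about 72 hours, as slow utilization may need 48 hours to emerge.
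3. Record replicate broth growth curves for each strain and calculate R = area with sorbose / area without. A mutant R indistinguishable from one suggests a clean block. A greater value, particularly with acid production, suggests residual metabolism. A smaller value indicates inhibition, which makes the parent's nutritional advantage look too large.
4. Where inhibition occurs, titrate sorbose to find a level that benefits the parent at no cost to the mutant.
5. Establish that the mutant grows normally on glucose and is rescued by an intact sorE.
6. Compete the strains with and without sorbose, adding another carbon source if required. The competitive index is the final mutant-to-parent ratio divided by the initial ratio, and should be close to one without sorbose. If no concentration avoids inhibition, report a combined effect of lost nutrition and sugar sensitivity.

Support for these deletion phenotypes is limited in both strain and concentration. Alternative uptake and sugar-phosphate toxicity are inferred explanations, and removal of the entire transporter is untested. Transporter mutants remain suitable for studying uptake itself, or where steps 2 and 3 exclude a bypass.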